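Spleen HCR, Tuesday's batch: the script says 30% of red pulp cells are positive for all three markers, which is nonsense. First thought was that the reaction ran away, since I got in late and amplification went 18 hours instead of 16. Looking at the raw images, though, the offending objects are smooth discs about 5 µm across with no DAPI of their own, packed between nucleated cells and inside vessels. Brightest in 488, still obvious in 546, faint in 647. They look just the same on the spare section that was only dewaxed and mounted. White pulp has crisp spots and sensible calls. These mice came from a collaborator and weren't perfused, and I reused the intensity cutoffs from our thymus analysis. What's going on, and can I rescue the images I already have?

Those are autofluorescent red blood cells, which fill unperfused red pulp and are passing your thymus cutoffs. Your dewaxed-only section confirms it, so the extra two hours aren't to blame.

The images are very likely rescuable:

- Mask the red cells using their smooth shape, broad fluorescence and lack of DAPI. A pixel classifier in QuPath or ilastik works well. Dilate the mask by a pixel or two and exclude it from every channel.
- Segment from DAPI with minimal expansion, so nucleated cells don't inherit their neighbors' glow.
- Count spots with a Laplacian of Gaussian detector instead of measuring mean intensity.
- Reset each channel's cutoff on spleen, using the spare section at identical settings to check that autofluorescence yields almost no spots.

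Check around 100 red pulp cells by eye and confirm that the white pulp calls barely change. Report saturated or heavily overlapped cells as unscorable. If 488 stays unreliable, restrict that marker to white pulp.

Next time, put your weakest target in 647, collect an empty channel for masking and include a no-probe section with hairpins and DAPI. A quencher such as TrueVIEW is worth testing on a spare, since even perfusion leaves plenty of blood in spleen.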